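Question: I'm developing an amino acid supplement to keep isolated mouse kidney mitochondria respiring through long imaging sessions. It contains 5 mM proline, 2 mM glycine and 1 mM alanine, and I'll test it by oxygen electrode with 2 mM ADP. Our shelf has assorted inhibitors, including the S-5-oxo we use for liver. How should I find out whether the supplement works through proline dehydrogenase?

Best answer: Any blocker you borrow from work on another organ comes with an assumption, that it also stops its target in the new material. If it doesn't, the signal carries on, exactly as it would if the target were irrelevant.

The tempting bottle here is S-5-oxo. You would probably see respiration continue, credit the other ingredients, and perhaps drop the proline that was fuelling it.

At 10 mM, S-5-oxo inhibits proline-driven respiration in mouse liver mitochondria but leaves kidney essentially unchanged. Nobody knows why, and you couldn't guess it from the compound's billing as a second-generation inhibitor. Its predecessor, tetrahydro-2-furoic acid (THFA), works in both tissues, so resistance to S-5-oxo doesn't rule out the enzyme.

Get some THFA. First titrate it at 2, 5 and 10 mM against 5 mM proline alone with your ADP, to confirm a graded fall in your preparation. Then repeat with the full supplement. Add no glutamate, malate or succinate, which would obscure proline's contribution, and keep proline at 5 mM in every formulation you test, because it competes with the inhibitor.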